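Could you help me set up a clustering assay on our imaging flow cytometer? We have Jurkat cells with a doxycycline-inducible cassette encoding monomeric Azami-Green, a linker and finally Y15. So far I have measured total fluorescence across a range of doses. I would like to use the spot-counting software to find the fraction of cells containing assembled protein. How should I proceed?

Most people would raise the doxycycline until spots appear, but this construct may give few at any dose, for two reasons.

First, Y15 can work poorly as the last part of a protein. Reclone it at the N-terminus with a short glycine linker, or append HA after it. That advice comes from little evidence with a different cargo, so run both beside your current line within the same fluorescence gate.

Second, resolvable spots seem to depend on the cargo binding to itself. Even a well-placed tag can leave monomeric Azami-Green looking uniform, and your software would call those cells negative. For spot counting, switch to tetrameric Azami-Green. Set thresholds using the untagged tetramer and a fusion with proline substituted at the tag's center.

If you must keep the monomer, use a polarization microscope. Subtract nonexpressing-cell background from the parallel and perpendicular intensities, then calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is the detector correction. Anisotropy below that of the controls suggests clusters too small to see. With either readout, confirm that the fusion pellets from lysates.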